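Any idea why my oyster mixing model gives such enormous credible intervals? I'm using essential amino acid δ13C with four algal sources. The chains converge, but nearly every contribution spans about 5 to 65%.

Most likely your algal sources overlap, so many different mixtures fit equally well. Longer chains won't help. Check these in order:

- Plot the posterior contributions against each other. Strong negative correlations suggest interchangeable sources, so sum those within each draw, using ecologically sensible groups. If the pair is diatoms and prasinophytes, their separation can depend on isoleucine, so if it's missing, see whether adding it helps before pooling.
- Run a source PCA with the oysters overlaid. A source lying between others cannot be distinguished from their mixture and needs another tracer, such as fatty acids.
- Check for inflated variance. Mean-centre each source and oyster sample over the same amino acids if using literature references, and keep discrimination near zero with a small uncertainty.

Your range is close to what a flat four-source prior gives alone, about 1 to 71%. If simulated known mixtures come back equally vague, report two or three pooled groups.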